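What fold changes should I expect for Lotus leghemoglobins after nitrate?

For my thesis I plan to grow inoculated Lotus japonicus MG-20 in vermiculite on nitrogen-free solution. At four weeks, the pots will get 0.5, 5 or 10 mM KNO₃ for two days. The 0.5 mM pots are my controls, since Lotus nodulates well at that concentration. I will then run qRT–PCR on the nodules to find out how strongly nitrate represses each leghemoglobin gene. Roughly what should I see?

Your controls will meet nitrate for the first time two days before harvest, just as your treated plants will. In MG-20 nodules raised without nitrate, two days at 0.5 mM can lower leghemoglobin transcripts by roughly one-third to two-thirds, depending on the gene. A concentration that lets nodules form can still change what they express.

Expect your design to understate the repression. If a gene falls to half its untreated level at 0.5 mM and to a tenth at 10 mM, you would report a fivefold drop where there was a tenfold one. Because the genes lose different amounts in the control, comparisons between them are distorted too. You also could not see the response to 0.5 mM itself.

The essential change is to add a group that never receives nitrate.

1. Keep all plants on nitrogen-free B&D solution until four weeks after inoculation.
2. Give separate, replicated groups 0, 0.5, 5 or 10 mM KNO₃ for two days. Give another group 10 mM KCl for those two days as a salt control.
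3. Harvest every group at the same age, because Lb1 and Lb2 expression falls as Lotus nodules get older.
4. Assay each leghemoglobin gene separately. Lb1 and Lb2 are nearly identical, so distinguish them with a primer in the 3′ untranslated region of Lb1 and one in the 5′ untranslated region of Lb2.
5. Divide each target quantity by the geometric mean of two stable references, for example √(ubiquitin quantity × eIF4A quantity).
6. Divide each normalized value by the mean for that gene in the 0 mM group.

Don't use the range above as a correction factor, and don't assume that fewer transcripts mean less protein or less nitrogen fixation. Make the nitrate-free pots your control, and report 0.5 mM as your lowest treatment.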